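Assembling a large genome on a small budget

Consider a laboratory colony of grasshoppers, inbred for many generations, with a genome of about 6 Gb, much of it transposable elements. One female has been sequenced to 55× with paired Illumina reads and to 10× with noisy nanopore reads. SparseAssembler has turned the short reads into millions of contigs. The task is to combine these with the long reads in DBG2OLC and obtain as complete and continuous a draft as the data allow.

The usual approach is to supply every contig so that nothing is lost, but this can shorten and fragment the assembly. DBG2OLC treats contigs as anchors for recognising overlaps between long reads. Collapsed repeats, which have excess depth, connect unrelated reads. Shallow contigs are often errors, and tiny ones offer few informative k-mers.

Therefore, first plot depth against length for the unscaffolded contigs. The long ones cluster in a band that represents single-copy sequence. Retain only contigs within that band and longer than about 300 bp, starting with limits of 0.5 and 1.5 times its central depth. Read the centre from the plot, since trimming and k-mer counting place it below nominal coverage.

This may eliminate most contigs and roughly two-fifths of their bases. The assembly can nevertheless become longer and more contiguous, because the long reads still carry the discarded sequence.

Evidence for the gain is limited, so run an unfiltered control with identical settings. Compare N50 and total length, and check BUSCO recovery and short-read mapping, since misjoins and duplication can inflate size statistics.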